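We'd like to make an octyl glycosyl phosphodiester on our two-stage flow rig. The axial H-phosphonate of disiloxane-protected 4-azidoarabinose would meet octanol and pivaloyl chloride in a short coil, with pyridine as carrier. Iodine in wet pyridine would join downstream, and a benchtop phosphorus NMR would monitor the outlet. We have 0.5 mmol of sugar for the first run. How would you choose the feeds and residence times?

The normal approach is to make up every feed in pyridine, but with this sugar and octanol the solvent can become attached at the anomeric carbon. The N-glycosyl pyridinium salt can be a major by-product in batch, and your rig brings the same reagents together. Your detector would not see that cation, which lacks phosphorus.

Replace pyridine with the less nucleophilic 2,6-lutidine in the carrier and the oxidant alike, since either stage might be the source. The working conditions are batch conditions and too slow for a short coil, so start with a stirred holding vessel.

Pump in your 0.5 mmol of sugar, 2.0 mmol of octanol and 2.25 mmol of pivaloyl chloride, using 12 mL of dry lutidine in total. Hold at room temperature for a day, or two if ³¹P NMR shows the need. Then chill to 0 °C, feed in 0.75 mmol of iodine in 50:1 lutidine/water and hold for an hour.

Batch yields are typically 30–40%, with no established margin over pyridine. Fit the holding vessel and use that run's diester yield as your baseline for flow development.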